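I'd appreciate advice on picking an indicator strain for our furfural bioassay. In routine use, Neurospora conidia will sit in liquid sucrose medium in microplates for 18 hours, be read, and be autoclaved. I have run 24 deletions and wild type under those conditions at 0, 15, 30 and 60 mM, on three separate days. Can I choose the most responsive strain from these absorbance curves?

Yes, you can. Absorbance becomes an unsafe filter when sustained hyphal growth matters, because a deletion may seem normal in wells yet prove sensitive on agar. Your finished assay uses only the first 18 hours of submerged growth, which is exactly what you measured. A defect confined to agar would not make a better indicator.

Subtract blanks and initial readings, then calculate 1 − treated/untreated final absorbance at each dose, noting lag separately. Pick a strain that grows dependably without furfural and gives a strong, repeatable response across your working range.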